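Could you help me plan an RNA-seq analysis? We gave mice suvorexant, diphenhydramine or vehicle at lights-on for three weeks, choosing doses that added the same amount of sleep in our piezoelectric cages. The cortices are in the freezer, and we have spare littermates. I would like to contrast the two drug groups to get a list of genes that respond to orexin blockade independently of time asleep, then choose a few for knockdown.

That contrast only cancels sleep duration if both groups really slept equally, so check this before choosing targets. Piezo cages read stillness and regular breathing as sleep. A mouse lying awake under a sedating antihistamine can show both, which could fill your list with ordinary sleep-responsive genes. Subtracting vehicle cannot remove an error that differs between drugs.

Implant some littermates for EEG/EMG and record them in the piezo cages under all three treatments, using your doses at lights-on, in balanced order with washouts. Score wake, NREM and REM hourly, and summarize light and dark phases separately. For each treatment and phase, bias is piezo sleep minus EEG sleep, and true gain is piezo gain minus (drug bias − vehicle bias).

Then compare the drugs directly on EEG total and NREM sleep. If the confidence intervals exclude differences that are substantial relative to the gain, duration alone is unlikely to explain your hits, although sleep depth might. Otherwise, adjust the doses by EEG for a new cohort, or label the list as drug differences that may include effects of sleep duration.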